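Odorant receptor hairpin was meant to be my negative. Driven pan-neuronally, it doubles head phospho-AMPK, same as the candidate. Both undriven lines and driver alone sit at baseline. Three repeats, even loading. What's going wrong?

Most likely your negative is doing its job. Driving a hairpin in neurons can itself roughly double head phospho-AMPK, even with no fly target, possibly by engaging the RNAi machinery, though the cause is unsettled. Driver-only and undriven flies miss this because neither drives a hairpin. Your candidate's rise can't yet be credited to its gene, though a role isn't excluded.

Check the library too. If both are VDRC KK lines, suspect the 40D landing site, where Gal4 drives the neighbouring gene tiptop. PCR both lines for that insertion and cross your driver to VDRC's 40D-UAS control. If that raises phospho-AMPK, use lines inserted only at 30B, or switch to TRiP.

Less likely, this particular control has an off-target, or losing the receptor alters feeding. That is more plausible if it targets Orco.

One round of crosses should separate these. Drive a GFP or luciferase hairpin in a matching vector and site, another unrelated hairpin, a plain UAS-GFP, and a second candidate hairpin from another library with its own matched control, alongside your current pair. If the non-targeting hairpin also rises, that is your baseline: divide the candidate's signal by it and test that ratio directly. Dropping Dicer-2, lowering the temperature or restricting knockdown to adults might reduce the background, but keep the control. If UAS-GFP rises too, suspect expression load or the insertion site. If the new controls all stay flat, replace the receptor control. A second candidate hairpin can share the artifact, so it supports your gene only if it clearly exceeds the driven controls.

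To settle it, test the candidate with a mutant or neuronal CRISPR against a control guide.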